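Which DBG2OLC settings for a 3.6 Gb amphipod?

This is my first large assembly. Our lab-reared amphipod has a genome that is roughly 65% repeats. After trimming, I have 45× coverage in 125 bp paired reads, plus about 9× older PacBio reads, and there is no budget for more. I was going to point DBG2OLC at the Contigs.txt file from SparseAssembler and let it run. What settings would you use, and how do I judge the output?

Sort out Contigs.txt before worrying about settings. DBG2OLC decides that long reads overlap when they hit the same contigs. A collapsed repeat attracts reads from all over the genome, while error contigs and scraps add noise. Using the whole file can therefore cost you both continuity and assembled length.

First, pull the length and depth of each unscaffolded contig into a table and make a scatter plot. Long contigs should settle around one depth, which represents unique sequence. It will probably be below 45, because k-mer depth is approximately coverage × (read length − k + 1)/read length. If you assembled at k = 51, that gives 45 × 75/125 = 27. Trust the plot over the calculation.

Second, write a new FASTA containing only contigs above roughly 300 bp that sit in that cluster. Half to one and a half times the central depth is a sensible first window. If your animals are heterozygous or have a single-copy sex chromosome, also try a lower boundary, as half-depth contigs may be real. Don't panic if only a small minority survive, holding little more than half the bases. The rest can still reach the assembly through the long reads.

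Third, assemble that file with PacBio reads of 1 kb or more, using `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on even at 9×.

Fourth, repeat the command with the original file in another directory. Experience with this approach is slim, and that comparison shows whether it helps your species. Explore other windows and parameters while watching N50 and total size together, always passing `LD 0` after changing contigs.

Finally, give the consensus step the same contigs as your chosen run, and polish with the paired reads. Since bad joins and duplicates can flatter the statistics, run BUSCO and remap the pairs. You want most properly paired, with unimodal coverage and insert sizes. Even a useful draft will be missing many repeats.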